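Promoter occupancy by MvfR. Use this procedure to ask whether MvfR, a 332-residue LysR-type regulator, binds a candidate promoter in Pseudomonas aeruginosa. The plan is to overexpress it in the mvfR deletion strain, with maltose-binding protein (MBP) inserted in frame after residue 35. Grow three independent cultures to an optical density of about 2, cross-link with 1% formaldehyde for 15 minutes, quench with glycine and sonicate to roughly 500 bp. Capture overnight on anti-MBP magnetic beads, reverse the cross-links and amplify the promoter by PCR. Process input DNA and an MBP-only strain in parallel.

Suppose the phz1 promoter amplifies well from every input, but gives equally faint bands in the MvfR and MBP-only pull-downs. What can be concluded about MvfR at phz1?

Good amplification from the inputs shows that the phz1 fragment is present and the PCR works. Equally faint pull-down bands show no enrichment over background. Whether that says anything about native MvfR depends on whether the fusion can bind DNA.

LysR-type regulators carry their winged helix-turn-helix DNA-binding domain in roughly the first 60 residues. Residue 35 lies within that domain, in or immediately beside the helix-turn-helix that reads the DNA. MBP is about 40 kDa, slightly larger than MvfR itself. A terminal tag on a flexible linker is often tolerated, but inserting an entire protein here splits a small fold whose helices must be precisely positioned. Loss of specific binding is the expected outcome. Keeping the reading frame does not preserve that structure, overexpression will not repair it, and the deletion strain supplies no native MvfR to carry the fusion to promoters.

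The planned controls cannot reveal this failure. MBP may fold and be captured perfectly well while the attached regulator is inactive, giving exactly the same background as MBP alone. Even a Western blot showing full-length fusion would not establish function.

Nothing can therefore be concluded about native MvfR occupancy at phz1. The likeliest explanation is that the insertion disabled DNA binding, which would give this result whether or not phz1 is a true target. The construct should be rebuilt with an intact DNA-binding domain, preferably with a small C-terminal tag and near-native expression. It should restore pyocyanin production or pqsA expression in the deletion strain and enrich the known pqsA target promoter by ChIP-qPCR relative to an unbound locus. Only if pqsA is enriched while phz1 stays at background would the result argue against direct binding under these growth conditions.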